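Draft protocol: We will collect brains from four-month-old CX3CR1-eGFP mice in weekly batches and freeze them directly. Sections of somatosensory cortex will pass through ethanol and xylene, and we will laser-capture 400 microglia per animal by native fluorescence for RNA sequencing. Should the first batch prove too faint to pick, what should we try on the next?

Comments: Faintness after harsh processing invites the conclusion that the marker cannot tolerate it. Yet the small feature being detected often outlasts such treatment. Biotin-tagged sections, for instance, get discarded after an avidin-based colour stain, although their proteins remain recoverable, probably because hot detergent frees the tags.

Here, blaming the solvents would lead you to paraformaldehyde, at the expense of RNA yield and quality. In this mouse, soluble eGFP remains visible through both solvents without fixation, provided that the brain takes up sucrose before freezing. Why this works is unsettled. Use it on the next animals, since it isn't established for brains already frozen.

1. Perfuse 20 ml of phosphate-buffered saline, then 20 ml of 20% sucrose in the same buffer.
2. Refrigerate overnight in 30% sucrose and freeze in isopentane at −40 °C.
3. Dehydrate 8-µm sections and dry under vacuum for at least an hour.
4. Verify that cells are identifiable and that leftover tissue gives an RNA integrity number above 8.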